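What do gut cultures and water filters have in common?

Intestinal glands grown in a dish can detach when moved into magnesium-free buffer, probably because the proteins that grip the dish require magnesium. If they are washed away, the culture appears to make less hormone than it really does.

Some filters carry a thin coating of molybdenum disulfide. Unless briefly dried first, it can peel away in water, probably for want of close contact with its backing. In each case, a bond that was adequate during preparation fails in the next liquid.

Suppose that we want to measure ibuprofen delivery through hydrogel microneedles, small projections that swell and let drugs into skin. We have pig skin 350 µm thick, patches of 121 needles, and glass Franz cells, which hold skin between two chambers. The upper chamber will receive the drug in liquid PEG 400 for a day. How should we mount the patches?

Once again, something lightly fixed is about to be bathed, and could come free without anyone noticing. The patch is our gland or coating. Its needles swell only with water from the skin, so if they slip out, ibuprofen delivery will read falsely low.

The cure here is mechanical, and a loose mesh weight is not dependable enough. Ring the patch with a 0.5 mm spacer for swelling room, press it in for 30 seconds, and clamp a rigid open grid over it between the chambers. Then pour in about 1 mL, and confirm afterwards that the needles are swollen and embedded.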